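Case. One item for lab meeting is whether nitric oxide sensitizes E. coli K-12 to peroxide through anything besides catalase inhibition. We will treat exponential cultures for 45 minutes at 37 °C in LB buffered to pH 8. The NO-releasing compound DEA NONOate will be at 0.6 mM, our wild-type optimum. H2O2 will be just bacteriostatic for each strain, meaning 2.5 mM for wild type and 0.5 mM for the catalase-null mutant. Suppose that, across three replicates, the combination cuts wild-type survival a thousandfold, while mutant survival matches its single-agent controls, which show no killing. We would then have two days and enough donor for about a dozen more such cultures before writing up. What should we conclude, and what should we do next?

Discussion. The tempting reading is that removing catalase removes the only relevant target of NO. That depends on 0.6 mM donor being a sensitizing dose in the mutant, although it was optimized in wild type with five times as much peroxide. The donor-to-peroxide ratio has moved from 0.24 to 1.2.

Could that hide a second mechanism? Peroxide kills largely through ferrous iron and DNA damage, and NO is known to act on this chemistry in opposing ways. By inhibiting respiration, it can build up reductants that recycle iron. It can also bind iron and intercept radicals, which protects cells. If NO and peroxide compete for iron, the higher ratio could cancel real sensitization. A wild-type optimum, if it is a true peak, already hints that excess NO protects. The mutant also needs no NO to inhibit catalase, so its best dose could be much lower.

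Alternatively, 0.5 mM peroxide might simply be too little to kill. However, it stops growth, should largely persist without catalase, and is in the range where iron-dependent DNA damage occurs, so this seems less likely. Inactive donor is excluded by the thousandfold wild-type kill, and three replicates would hardly miss a comparable effect in the mutant. Repeating the same condition would therefore add little.

Catalase inhibition alone remains a reasonable explanation, but it predicts no synergy at any donor dose, whereas masking predicts that killing will appear as the dose falls. The present data cannot separate them, and lower doses are cheap.

The conclusion for now is only that the mutant shows no sensitization at this one dose pair. The two days should go to a downward donor titration in the mutant at 0, 0.04, 0.12 and 0.6 mM, each with and without 0.5 mM peroxide, in triplicate. This uses under eight cultures' worth of donor, and 0.12 mM restores the wild-type ratio. Synergistic killing at a lower dose would demonstrate a catalase-independent route, while a flat series would support writing up catalase inhibition as the main mechanism over the range tested.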